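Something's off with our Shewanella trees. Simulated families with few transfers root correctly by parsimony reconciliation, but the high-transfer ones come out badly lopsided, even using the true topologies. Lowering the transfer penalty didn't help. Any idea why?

Most likely, frequent transfer has erased the signal parsimony uses for rooting, which pushes roots toward the tips. Cheaper transfers won't help, probably because they let wrong roots fit too easily. Raise the penalty instead, to loss/duplication/transfer costs of 1/2/5.

Score every root in a few failing families, then check these in order:

1. If the true root ties for best, tie-breaking is responsible. About half of all branches are terminal, so arbitrary choices often look lopsided. Keep all optimal roots.
2. If the true root scores worse, parsimony is favouring a cheaper, incorrect history. Higher transfer costs only partly fix this, and likelihood reconciliation on fixed topologies can do worse.
3. If the cheapest histories require impossible timing, try dated reconciliation with your simulated species tree, and check whether the roots improve.

Above roughly 0.1 transfers per leaf, or 0.05 with reconstructed trees, I'd switch to minimal ancestor deviation (MAD) rooting, which uses branch lengths and is much less sensitive to transfer and tree error. Test it on simulations with realistic rate variation, its main weakness.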